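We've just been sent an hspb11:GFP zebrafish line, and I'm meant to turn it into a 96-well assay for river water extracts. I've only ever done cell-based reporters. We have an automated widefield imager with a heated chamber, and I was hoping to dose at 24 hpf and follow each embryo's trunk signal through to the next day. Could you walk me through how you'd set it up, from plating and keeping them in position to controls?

I'd use one embryo per well, held in shaped wells that let it twitch, without anaesthetic during exposure. The hspb11 reporter responds to muscle hyperactivity, so continuous tricaine can erase hits such as cholinesterase inhibitors.

- Dechorionate at 24 hpf and choose carriers with similar basal GFP.
- Use black, clear-bottom plates with 1% agarose slots cast from a printed stamp. Commercial orientation plates are better if compound loss into agarose matters.
- Dose in 200 µl buffered E3, with five twofold dilutions, 8 to 12 embryos each and matched DMSO at 0.1%. Seal the plate and fill the edge wells with medium.
- Image brightfield and GFP hourly at 28 °C and 2x to 4x, with short, fixed exposures well below saturation.
- Include vehicle, an extraction blank, a positive such as azinphos-methyl or galantamine, and extract spiked with that positive to reveal masking. Extract-treated nontransgenics show autofluorescence.

Measure background-subtracted trunk intensity, discard blurred frames and compare each embryo's change with age-matched vehicle controls. Score death and malformation as your viability counterscreen, and repeat across three clutches. Check touch responses too, since toxicants that only reduce movement can be missed. Retest hits and vehicle with and without tricaine, which should remove a rise driven by activity.

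Start with a positive-control dilution series to choose its dose and your readout time. If movement spoils too many frames, expose them free in the wells and add tricaine (160 mg/l) just before a single 48 hpf image.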